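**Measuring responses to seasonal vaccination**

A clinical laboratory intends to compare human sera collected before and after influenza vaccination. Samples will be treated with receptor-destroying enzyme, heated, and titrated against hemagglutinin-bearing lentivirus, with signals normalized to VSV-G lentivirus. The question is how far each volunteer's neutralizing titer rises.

The VSV-G control is untested with these treated sera. Ferret sera reportedly inhibit it while sparing RdPro-enveloped lentivirus. Human sera might or might not, even after treatment, and an inhibited control understates neutralization.

Titrate two or three fully treated sera against VSV-G in duplicate, starting at the highest assay concentration and including no-serum wells. If infection decreases, test RdPro likewise. If both decrease, check cell viability and use neither. If the VSV-G curve is flat, keep it and calculate the titer rises as intended.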